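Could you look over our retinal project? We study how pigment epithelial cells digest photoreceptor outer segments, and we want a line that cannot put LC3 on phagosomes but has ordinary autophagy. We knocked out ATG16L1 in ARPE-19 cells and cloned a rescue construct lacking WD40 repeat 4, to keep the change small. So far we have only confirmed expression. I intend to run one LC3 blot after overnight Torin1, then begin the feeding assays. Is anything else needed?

Change the construct first. Your small deletion is likely to do more damage than removing the entire domain, because it leaves a seven-part ring unable to close properly. Expect canonical lipidation to disappear along with phagosomal lipidation. Even FIP200 binding may fail, although you have not touched its site. Poor digestion could then reflect either pathway.

1. **Choose the mutants.** Use K490A, which should impair single-membrane lipidation and spare the Torin1 response. Include a complete WD40 deletion for comparison, expecting it to block the first pathway and possibly slow the second. Keep your repeat 4 construct only as a probable null.

2. **Build stable lines.** Match their expression, and carry knockout and full-length controls throughout. Check the full-length rescue against parental ARPE-19, as excess protein can itself suppress autophagy.

3. **Replace the overnight blot.** Collect starved and Torin1-treated cells at 0, 1, 3, 6 and 12 hours, and also at 24 hours for Torin1. Run paired wells with and without bafilomycin. Normalize LC3-II to loading, then subtract the value without bafilomycin from its partner to obtain flux. A domainless line can lag by hours and still look healthy the next morning. An inactive line stays blank even with bafilomycin, having made nothing to preserve.

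4. **Test unstimulated degradation.** Give azidohomoalanine for 18 hours, chase for two hours, and measure what remains after another 12. Greater retention means slower turnover. Compare the untreated lines with each other, without scaling each to itself. A line that answers Torin1 may still resemble the knockout at rest.

5. **Trace any defect.** Pull down ATG16L1 before and after induction, and probe for FIP200, WIPI2 and ATG5. Weak FIP200 or WIPI2 recovery with normal ATG5 points toward recruitment. If the repeat 4 line fares worse than the complete deletion, the leftover propeller is the likely culprit.

These expectations rest on limited HeLa evidence, and some groups see little cost to removing the domain. Let steps 3 and 4 establish what holds in retinal cells before you start feeding.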